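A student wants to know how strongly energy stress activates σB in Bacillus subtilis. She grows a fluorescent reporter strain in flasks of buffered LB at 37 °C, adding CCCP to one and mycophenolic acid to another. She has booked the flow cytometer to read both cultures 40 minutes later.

The usual approach, one early sample for every drug, confuses slow activation with weak activation. In a mother machine, 40 µM CCCP gives a transient signal that is half-maximal in about 20 minutes, whereas 60 µg/ml mycophenolic acid needs about 190 minutes and then stays high. Flask cultures also respond slowly to mycophenolic acid, although exact times may differ. First run a time course for each drug, keeping cultures exponential by dilution into matching medium. Then sample CCCP at its brief peak and mycophenolic acid on its plateau, hours later.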